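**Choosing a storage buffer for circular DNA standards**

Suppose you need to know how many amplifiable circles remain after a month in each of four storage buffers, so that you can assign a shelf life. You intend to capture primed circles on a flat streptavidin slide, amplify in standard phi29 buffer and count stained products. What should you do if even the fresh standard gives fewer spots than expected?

Most people first lower the detection threshold. However, products grown in ordinary buffer on such slides can spread into faint shapes with several peaks. A lower threshold may recover some while splitting others, leaving your survival figures unreliable.

Change the amplification instead. Use 40 µl of phi29 buffer containing 15% PEG 4000, 0.25 mM dNTPs and 8 units of polymerase for two hours at 37 °C. This can give roughly one bright, round spot per captured circle. Skip compaction oligonucleotides, which can give far fewer.

The benefit may differ with your coating and mix. Test about 100 fM fresh standard with and without PEG, in duplicate, beside a no-circle blank, and view the raw images at identical settings. If neither works, examine ligation, capture, enzyme and coating.

Capture alone can lose about half the input. Estimate bound circles as input minus unbound, using digital PCR across the ligation junction, and compare total spots with that figure over a dilution series. Assign shelf lives only from counts calibrated in this way.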